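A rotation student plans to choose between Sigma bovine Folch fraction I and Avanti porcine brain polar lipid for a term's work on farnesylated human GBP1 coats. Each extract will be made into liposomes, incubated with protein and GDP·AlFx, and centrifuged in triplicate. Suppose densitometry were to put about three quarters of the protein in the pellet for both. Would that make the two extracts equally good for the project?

Follow the protein into the pellet. Let c be the fraction on membranes, p the fraction in free polymers and s the fraction still soluble, so that c + p + s = 1. Vesicles sediment, and so do GBP1 polymers, even with no lipid present. With complete recovery, the gel reports

F = c + p.

An F of three quarters therefore fits abundant coats, no coats or anything between. Replicates sharpen the sum without dividing it into its parts.

The extract changes that division. GBP1 coats brain polar lipid (BPL), but mostly forms free polymers beside Folch, so BPL should be the student's starting choice. Other labs' results are mixed, and the student should check these particular bottles with a measurement that separates c from p. Because the two differ in shape and position, imaging does this.

1. Extrude each extract to 100 nm, so that the vesicles are comparable in size.
2. Prepare three reactions of 10 µM GBP1 in a buffer with magnesium. One receives 0.5 mg/ml BPL, one receives 0.5 mg/ml Folch, and one receives no liposomes. In the third, c must be zero, so it supplies the reference for p.
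3. Bring each to 200 µM GDP, 300 µM AlCl3 and 10 mM NaF, and wait 10–15 minutes at room temperature.
4. Dilute tenfold and examine by negative-stain electron microscopy.
5. Read a layer roughly 30 nm thick tracing a vesicle as a coat. Read discs roughly 60 nm in diameter, alone or piled up, as free polymer.

The choice follows from the grids. If neither extract is coated, polymers in the third reaction show that the protein can assemble, so try fresh lipids. Their absence calls for checking farnesylation and activation. If both extracts are coated, either will serve. If only BPL is coated, order BPL for the term.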